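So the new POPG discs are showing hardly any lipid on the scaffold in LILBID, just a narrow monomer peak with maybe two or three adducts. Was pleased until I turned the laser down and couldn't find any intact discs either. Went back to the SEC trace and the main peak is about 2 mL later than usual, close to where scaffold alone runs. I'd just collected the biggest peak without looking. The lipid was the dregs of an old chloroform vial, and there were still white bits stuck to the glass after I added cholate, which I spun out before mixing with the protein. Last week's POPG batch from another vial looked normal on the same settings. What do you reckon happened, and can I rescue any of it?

It sounds as though you collected essentially lipid-free scaffold. The white bits probably held most of the POPG, so spinning them out left too little to form discs. The old lipid may have degraded or dried incompletely, or there was too little cholate. Last week's normal batch makes the instrument an unlikely culprit.

The scaffold is worth saving. Check any fractions at the usual disc position too, in case there was a small shoulder. For the rest, I'd reassemble it this way.

- Concentrate the late peak to about 100 to 200 µM, measure A280, and check on a gel that it's intact.
- Dry POPG from the good vial under nitrogen, then under vacuum for at least a few hours.
- Dissolve it at about 50 mM in 100 mM cholate, warming and sonicating until completely clear. If bits remain, add more cholate instead of spinning.
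- Mix at last week's ratio, or about 60 lipids per MSP1D1, keeping cholate at 15 to 40 mM. Leave out magnesium and calcium, which can precipitate POPG.
- Incubate for an hour, remove the cholate with Bio-Beads as usual, and overlay the SEC trace on last week's before pooling.

Bin the old vial, and try a small portion first. If that still elutes late, start again with fresh scaffold.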